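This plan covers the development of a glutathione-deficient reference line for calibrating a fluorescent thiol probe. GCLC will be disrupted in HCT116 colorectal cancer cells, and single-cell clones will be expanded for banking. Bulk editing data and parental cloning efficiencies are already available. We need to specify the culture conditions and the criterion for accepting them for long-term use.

Clone and maintain the cells in freshly dissolved reduced glutathione (3 mM) with β-mercaptoethanol (100 µM). Base acceptance on colony counts after 10–17 days, because glutathione without its partner can pass a four-day assay yet scarcely produce clones. Do not rely on its ethyl ester to restore intracellular levels, or on ferroptosis blockers, since GCLC-null pancreatic cancer cells die predominantly by apoptosis. Results vary across laboratories, and colorectal cells may differ. Verify this by removing both supplements and tracking survival and lipid oxidation with caspase inhibition, vitamin E or neither.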